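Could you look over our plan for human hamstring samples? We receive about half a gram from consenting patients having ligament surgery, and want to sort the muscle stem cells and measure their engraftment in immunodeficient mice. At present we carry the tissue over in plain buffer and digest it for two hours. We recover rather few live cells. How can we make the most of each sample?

Block p38 and JNK from the operating theatre through sorting, and digest for only about 40 minutes. Digestion activates these kinases, costing survival and potency before any later chilling can help.

Use 10 µM SB202190 and 2.5 µM SP600125, reduced tenfold for transport and washes. Put cells freed by 20 minutes on ice with both compounds, then redigest the residue for 20 minutes. Select CD34-negative cells expressing CD29, CD56 and α7-integrin.

Human evidence is weak and doesn't separate inhibition from timing, so process part of a sample identically with DMSO alone.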